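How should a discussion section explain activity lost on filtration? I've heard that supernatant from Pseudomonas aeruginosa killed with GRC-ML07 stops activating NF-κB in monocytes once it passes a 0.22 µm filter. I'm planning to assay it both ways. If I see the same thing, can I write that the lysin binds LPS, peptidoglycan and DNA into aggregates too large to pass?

Your design changes only whether the sample is filtered, so it can show the loss without identifying its cause. Aggregation is one possibility. The membrane might also trap dead cells and wall fragments, or adsorb soluble stimulants, regardless of lysin binding.

Provided both portions of one preparation plate sterile and the monocytes remain viable, write: "Filtration removed the NF-κB-stimulating activity, possibly through retention of aggregates or debris, or through adsorption." Testing unfiltered supernatant avoids the loss under every explanation, so present that as your main result, against buffer and lysin-only controls.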